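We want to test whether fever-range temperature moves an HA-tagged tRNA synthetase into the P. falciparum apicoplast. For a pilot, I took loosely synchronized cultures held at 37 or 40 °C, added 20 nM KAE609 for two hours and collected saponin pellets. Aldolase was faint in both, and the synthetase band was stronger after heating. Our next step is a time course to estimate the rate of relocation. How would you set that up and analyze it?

Your rate will only mean something if the cytosolic synthetase is fully extracted at every time point. At 20 nM it may not be. Proteins differ in how readily they escape, and one can remain partly trapped even at 100 nM, with aldolase entirely gone. Your stronger band could simply reflect poorer leakage after heating. Build the experiment around 1 µM KAE609, which can clear such protein while apicoplast signals persist.

1. Synchronize tightly, use normal-sodium medium and stagger the heating so that all samples are assayed at about 30–34 h after invasion. Check smears, since rings may keep their cytosol.
2. Verify that your saponin lot frees aldolase from drug-treated trophozoites and leaves it in vehicle controls. Your faint residual band calls for these stage and reagent checks before any dose increase.
3. At each temperature and time, take three aliquots of about ten million infected cells. Give them vehicle, 100 nM or 1 µM for 2 h under identical conditions.
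4. Add saponin straight in to 0.05%, wash twice with PBS and dissolve the pellets in 2% SDS.
5. Load equal parasite equivalents, and probe for HA, aldolase, EXP2 and a soluble apicoplast protein. That last marker reports organelle damage, which EXP2 cannot do.
6. Divide HA/EXP2 in each treated pellet by HA/EXP2 in its own vehicle control. Use the 1 µM values, and do not try to rescue the pilot by subtracting residual aldolase.
7. Where retention falls between doses, extend the series until it flattens. The evidence for 1 µM is limited to one enzyme, so ideally require complete release of a leaderless synthetase at both temperatures.
8. Confirm the destination with a fluorescent version and an apicoplast marker, imaging unfixed, extracted cells on poly-lysine within about 15 minutes.

If a temperature difference survives, plot plateau retention against heating time. The slope describes the changing retained share, so check total synthetase levels before attributing it to import.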